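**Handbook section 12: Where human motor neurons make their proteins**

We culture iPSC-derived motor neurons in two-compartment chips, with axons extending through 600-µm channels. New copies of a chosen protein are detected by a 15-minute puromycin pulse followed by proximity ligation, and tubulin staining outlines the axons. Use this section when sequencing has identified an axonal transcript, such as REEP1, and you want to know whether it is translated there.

Labelling the whole chip can credit axons with protein made in cell bodies. Fast transport can span these channels during the pulse, and a chip-wide inhibitor cannot distinguish the sources.

1. **Give puromycin to axons alone (A).** This ties signal to its origin. Keep whichever side you treat at lower volume to oppose leakage.
2. **Inspect that chip's cell bodies.** Appreciable signal means isolation failed.
3. **Label only cell bodies in a sister chip (S).** Somatic puncta confirm labelling, while axonal puncta reveal crossover. Repeat for every target, because crossover is poorly characterised and soluble proteins may show less.
4. **Inhibit axonal translation before axonal labelling (B).** This sets background.
5. **Treat only axons with target siRNA for about 24 hours.** Fewer puncta support specificity.
6. **Match pulses, fix immediately, and count axonal puncta per tubulin-positive area at matched distances.** This makes independent cultures comparable.
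7. **Require A above B with blank cell bodies.** A above S strengthens the claim. If (S − B)/(A − B) is large, retry with a shorter pulse. Never subtract S from A, which involves no labelled cell bodies.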